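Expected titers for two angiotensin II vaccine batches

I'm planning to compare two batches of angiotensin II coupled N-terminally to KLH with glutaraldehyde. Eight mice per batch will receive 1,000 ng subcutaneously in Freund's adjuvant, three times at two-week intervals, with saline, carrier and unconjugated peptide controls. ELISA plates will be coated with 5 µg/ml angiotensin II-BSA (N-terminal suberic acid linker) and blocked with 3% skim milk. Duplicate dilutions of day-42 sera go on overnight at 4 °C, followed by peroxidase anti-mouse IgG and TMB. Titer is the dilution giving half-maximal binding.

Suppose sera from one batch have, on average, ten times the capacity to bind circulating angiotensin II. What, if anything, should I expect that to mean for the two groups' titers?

A half-maximal ELISA titer measures how far serum can be diluted while still binding the coated antigen, so it scales with antibody concentration and also depends on affinity. Coupling angiotensin II through its N-terminus leaves the C-terminal residues exposed, much as they are in the free hormone.

Could the titer instead be dominated by antibodies that recognize only conjugated peptide? That would require a prominent feature shared by vaccine and coating but absent from free angiotensin II. Here both the carriers and the linkers differ, so antibodies to KLH or the glutaraldehyde junction have little to bind on the plate. What the two conjugates share is the short, flexible peptide itself, and both batches use the same orientation and chemistry.

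You should therefore expect clearly higher titers from the batch with greater binding capacity. If that capacity reflects ten times as much antibody of similar affinity, the group's geometric mean titer should be roughly tenfold higher, or a little over three twofold dilutions, with the controls near background.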